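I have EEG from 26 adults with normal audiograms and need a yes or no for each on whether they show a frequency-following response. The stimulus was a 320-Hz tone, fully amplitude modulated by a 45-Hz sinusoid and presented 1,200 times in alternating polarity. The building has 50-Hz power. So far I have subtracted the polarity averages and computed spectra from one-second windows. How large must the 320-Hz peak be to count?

Test 275 and 365 Hz as well as 320 Hz. Modulation puts these sidebands in your sound, and some healthy listeners respond detectably at a sideband alone, so scoring only the carrier would miss them. Neither coincides with a harmonic of your mains supply.

At each of the three frequencies, divide the power by the mean of 20 nearby bins, leaving out mains harmonics and other response frequencies. Answer yes if any ratio exceeds 4.54, the F(2, 40) cutoff at 0.05/3, and state which passed. Report "not detected" only when all three fail.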